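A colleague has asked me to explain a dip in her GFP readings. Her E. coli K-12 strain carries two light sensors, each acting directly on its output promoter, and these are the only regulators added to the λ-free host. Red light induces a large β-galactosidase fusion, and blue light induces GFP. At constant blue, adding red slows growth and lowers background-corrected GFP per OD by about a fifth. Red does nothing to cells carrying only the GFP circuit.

I would look for hidden suppression if either circuit used a λ cI inverter, because cI peaks when that output is off and can depress its neighbor. Here both sensors act directly, and nothing in the cell makes cI. The ordinary reading applies: GFP falls and growth slows when a large protein is induced, which points to burden. I will reduce the red dose or weaken the fusion's ribosome binding site, then check that growth and GFP recover together. There is no inverter control to build.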